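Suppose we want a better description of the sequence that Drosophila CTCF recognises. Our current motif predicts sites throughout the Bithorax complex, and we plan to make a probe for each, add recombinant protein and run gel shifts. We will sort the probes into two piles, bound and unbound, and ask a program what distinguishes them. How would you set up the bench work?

Your biggest decision is which protein goes in the tube. Many of you would choose the 11 zinc fingers, since they form the DNA-binding domain. But take equal masses of two GST fusions, one with those fingers and one with all of fly CTCF, and the fingers will miss some Bithorax sites that the whole protein binds. Think what that does to our piles. Real binding sequences land among the negatives, and we train the program to reject them. Would a positive control save us? No, because the fingers bind some sites perfectly well, and your control may be one of those.

So we use full-length GST-CTCF. Bacteria will make it in active form, and 0.2 μg per reaction is the place to begin. Make your probes 150 to 250 base pairs long and radiolabel them. Set up three controls as well: a known site, an unrelated probe, and GST with no CTCF attached.

Here is a mixture that works. Use PBS at pH 7.4, with 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and poly(dI-dC) at 200 ng/μl. Give binding 15 minutes at room temperature. Then run a native 3.5% polyacrylamide gel in TAE, at 4 °C and 12 volts per centimetre, for three hours.

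Only when all three controls come out properly do you sort. A shift means bound in vitro, and no shift means unbound in this assay. If a friend offers you negatives collected with the fingers, they belong in neither pile until you have rerun them.

And would you label the first pile "occupied in the fly"? For that you need chromatin immunoprecipitation, which finds clear enrichment at most shifting Bithorax sites, though not all. Our question today is sequence recognition, so we give the program the two piles sorted with full-length protein.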